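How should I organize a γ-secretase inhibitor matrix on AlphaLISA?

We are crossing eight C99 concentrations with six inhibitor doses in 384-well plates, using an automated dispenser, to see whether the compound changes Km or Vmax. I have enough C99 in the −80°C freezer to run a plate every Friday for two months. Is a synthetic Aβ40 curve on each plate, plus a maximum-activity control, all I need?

No. Make C99 each Friday and dispense it straight after purification. AlphaLISA also relies on bead proximity, so aggregates could inflate your weakest wells. Frozen C99, especially past a week, can give jumpy low-substrate readings while both your controls look fine, and that could mimic or hide a Km shift. Only one lab's observations support this, so check your own reactions. Dilute low-substrate samples twofold, fourfold and eightfold, using C99-matched calibrators. The back-calculated Aβ concentrations should agree within replicate error. If no range agrees, rerun with a new preparation.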